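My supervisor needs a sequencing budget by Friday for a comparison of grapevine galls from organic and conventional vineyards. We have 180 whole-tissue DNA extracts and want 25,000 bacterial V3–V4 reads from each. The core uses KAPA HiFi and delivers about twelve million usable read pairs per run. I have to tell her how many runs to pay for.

Simple division says one run is plenty, but that counts every read as bacterial. With standard primers, nearly everything would be chloroplast or mitochondrial. My budget therefore depends on the PCR.

First, I'll align the primers to both grapevine organelle small-subunit genes and end the reverse primer on a base that bacteria share and chloroplast doesn't. Stalling extension there can all but remove chloroplast without blockers.

Second, I'll pay for a phosphorothioate bond between the two bases at the 3′ end. The whole estimate rests on this, because KAPA HiFi can be expected to chew off an unprotected mismatch and refill the run with chloroplast. Plain, non-proofreading Taq would also avoid that. Findings aren't unanimous, and the exception is unexplained, so I must verify our combination.

Third, I'll check reference coverage, demanding an exact match over the last five bases. My supervisor must accept losing almost all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes, or we need a different approach.

Fourth, I'll adapt the NEBNext starting conditions to our enzyme. They call for one PCR with adapter-bearing primers, using 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, then gel purification.

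Fifth, I'll cost a pilot of representative extracts with old and new primers. I'll count bacterial, chloroplast and mitochondrial reads, confirming organelles against grapevine references. Persistent chloroplast means rechecking mismatch, protection and polymerase before booking anything.

Finally, samples per run equal R × f / (D × s), meaning usable pairs times the lowest pilot bacterial fraction, divided by target depth times a pooling margin. Only confirmed suppression justifies anticipating 30–90% bacteria, with mainly mitochondria besides, and that range has thin support. With f = 0.3, I get 12,000,000 × 0.3 / (25,000 × 1.5) = 96 samples.

I'll request a pilot plus two runs, conditional on its outcome. If mitochondria limit depth, I'll price a mitochondrial blocker.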